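**Choosing a buffer for KPC-2 kinetics**

Phosphate inhibits purified KPC-2 β-lactamase at pH 7, so the customary 50 mM phosphate buffer makes the enzyme look less efficient. With cephalothin, expect a Km at least threefold higher than in dilute HEPES with salt. Km also rises with ampicillin and imipenem. Inhibitors look weaker too: avibactam and clavulanate IC50 values are about five to seven times higher in 75 mM phosphate than in 10 mM.

**Why it happens**

Phosphate acts as a competitive inhibitor, with an apparent Ki of about 7 mM, raising Km without consistently changing kcat. That Ki is too rough for correcting constants by calculation, and a general buffer or salt effect may contribute. Phosphate possibly occupies the pocket that binds the substrate's carboxylate.

**What to do**

For substrate kinetics, use 10 mM HEPES with 150 mM NaCl, at pH 7.0 with 0.1 mg/mL BSA. Expect about fivefold higher kcat/Km for cephalothin than in 50 mM phosphate. Merely diluting phosphate to 10 mM recovers only part of this. In 50 mM Tris-HCl without added salt the gain is about fifteenfold, though Tris buffers poorly at pH 7. HEPES values are therefore not the enzyme's upper limit.

Keep the HEPES dilute. It inhibits nitrocefin hydrolysis only weakly, yet cephalothin Km roughly triples between 10 and 100 mM HEPES. A high fitted Ki therefore does not show that a buffer is harmless.

To check your own assay, measure replicated saturation curves across 10 to 100 mM buffer at one pH, balancing ionic strength with NaCl. A trend in Km or kcat means that your constants depend on the buffer mixture. To test for competition, fit the curves globally and compare inhibition models.

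For inhibitor potency, dilute the phosphate, and measure IC50 across a similar buffer series. The benefit of switching to HEPES isn't established for IC50.

**Limits**

The cephalothin efficiency of TEM-1 and CTX-M-14 barely changes between 10 and 50 mM phosphate, and their Km roughly doubles in HEPES with salt. With nitrocefin, both buffers inhibit CTX-M-14 moderately, so switching is no general cure. Whether phosphate affects clinical KPC variants or other β-lactamase classes, or acts similarly at other pH values, isn't established, so run the check there too.

**The decision**

Start KPC-2 substrate kinetics in dilute HEPES with NaCl. If you need phosphate to match earlier work, report the constants as apparent. In any buffer, compare constants only with values from the same buffer, concentration and salt.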